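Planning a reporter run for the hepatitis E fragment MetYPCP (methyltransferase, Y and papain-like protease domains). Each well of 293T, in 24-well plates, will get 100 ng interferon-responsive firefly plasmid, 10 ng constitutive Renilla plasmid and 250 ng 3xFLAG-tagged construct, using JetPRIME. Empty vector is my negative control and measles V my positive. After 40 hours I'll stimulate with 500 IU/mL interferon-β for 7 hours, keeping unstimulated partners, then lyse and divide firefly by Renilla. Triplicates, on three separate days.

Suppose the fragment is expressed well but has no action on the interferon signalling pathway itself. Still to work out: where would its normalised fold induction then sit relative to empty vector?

Your final number is a ratio of ratios: firefly over Renilla in stimulated wells, divided by the same quantity in unstimulated wells carrying the same construct. To move it, the fragment has to affect induced and basal expression differently.

The first thing I'd consider is whether 40 hours of overexpression could harm the cells and imitate inhibition. Losing cells lowers both luciferases together, so it largely cancels. Damage would have to be severe enough to bring readings near background, or to leave surviving cells unable to mount a fresh response while previously made Renilla lingers. That is possible with a strongly toxic protein, but 250 ng is an ordinary dose for 293T in this format, and nothing you describe suggests such toxicity. A substantial fall in raw Renilla, together with a deteriorating monolayer, would alert you to it.

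The fragment might also shift reporter expression generally, through competition for expression machinery or its capping-related activity. However, any steady change in Renilla or in firefly output applies to both the stimulated wells and their unstimulated partners. It could alter the raw counts or the firefly/Renilla ratio while leaving fold induction nearly untouched, provided you divide each construct by its own baseline.

So you should expect MetYPCP to give about the same normalised fold induction as empty vector, around 100% of that control within day-to-day scatter, while measles V sits clearly lower. Your design is suitable as it stands.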